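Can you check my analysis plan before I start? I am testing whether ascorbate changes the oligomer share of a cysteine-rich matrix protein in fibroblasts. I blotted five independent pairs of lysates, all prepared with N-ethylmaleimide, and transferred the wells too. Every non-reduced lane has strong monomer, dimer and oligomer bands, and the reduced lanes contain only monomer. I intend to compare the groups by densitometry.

Go ahead with the blots you have. Cysteine-rich proteins need a reductant titration when every non-reduced sample is nearly all oligomer, because differences in crosslinking are then concealed. Your lanes contain plenty of monomer alongside the oligomer, so a shift in either direction is measurable.

From an unsaturated image, subtract background and calculate oligomer/(monomer + dimer + oligomer) in each non-reduced lane. Compare treated with untreated across the five pairs, and check expression using the reduced lanes. Report the difference and its confidence interval as applying to the extracted protein.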